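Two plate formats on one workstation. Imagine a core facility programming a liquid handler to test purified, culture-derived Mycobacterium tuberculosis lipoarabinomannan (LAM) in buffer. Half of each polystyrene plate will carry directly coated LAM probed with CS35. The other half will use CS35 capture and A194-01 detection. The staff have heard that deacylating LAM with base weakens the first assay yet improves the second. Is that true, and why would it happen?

Yes. Deacylated LAM gives a much weaker CS35 signal when coated directly, yet saturates the sandwich at about 8- to 10-fold lower concentration than native LAM.

Base makes two changes to the molecule. It removes the anchor's fatty acids, and the loss on bare polystyrene most likely arises because LAM adsorbs poorly without them. It also removes arabinan esters, including the succinate on roughly a third to a half of the termini that CS35 recognizes. The best candidate for the sandwich gain is that this uncovers epitopes, though losing the fatty acids might also separate aggregates into more molecules that can be captured individually.

A facility that judged its antigen by direct coating would therefore reject the better sandwich reagent. To prepare that reagent, use 0.25 N NaOH, for which two hours at 37 °C is a reasonable initial setting. Neutralize, desalt, and compare it by capture with a mock-treated portion at the same recovered carbohydrate concentration. The workstation should have two antigen reservoirs, with native LAM for direct coating and deacylated LAM for the sandwich.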